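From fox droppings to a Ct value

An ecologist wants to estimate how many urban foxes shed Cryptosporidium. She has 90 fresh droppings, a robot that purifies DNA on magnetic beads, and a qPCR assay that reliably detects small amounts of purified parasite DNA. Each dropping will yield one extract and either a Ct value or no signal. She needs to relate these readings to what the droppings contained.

Product ideally doubles each cycle, so a delay of ΔCt cycles leaves an apparent recovery of 100 × 2^(−ΔCt) percent. Six cycles leaves under 2%, enough to hide light shedding. Inhibitors carried through direct bead extraction can cause such delays.

Cleanup must therefore separate interfering material from DNA. Chloroform:methanol dissolves lipids but hardly dissolves DNA, so washing before lysis should leave the target in the solids.

In a fume hood and resistant tubes, mix 100 mg homogenized feces with 1 mL chloroform:methanol (2:1) for 30 seconds, then vortex for 10. Centrifuge for five minutes at 2,000 rpm, adjusting until solids separate. Discard both liquid phases as halogenated waste, keeping interface solids too. Dry at 40°C for ten minutes or until solvent-free, then extract.

Saving three cycles, as is plausible for cats, means eightfold more apparent target. Foxes need their own check. Spike paired washed and direct extracts with foreign control DNA, and subtract the same run's mean water-control Ct. Adopt washing if this ΔCt falls and known positives amplify no later. Dilute or repurify negatives still exceeding 3.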